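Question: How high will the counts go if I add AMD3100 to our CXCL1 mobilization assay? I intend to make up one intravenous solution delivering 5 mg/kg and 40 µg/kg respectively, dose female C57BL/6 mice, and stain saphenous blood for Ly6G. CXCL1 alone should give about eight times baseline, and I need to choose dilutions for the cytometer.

Best answer: Adding a second drug to a familiar injection makes it an unfamiliar one. The two now take effect together, and the tolerability of either doesn't automatically carry over to the mixture.

With your shared solution, the danger is having no samples to dilute. These doses can kill mice rapidly when injected simultaneously, wild types included. The cause hasn't been identified, and reports from other labs are mixed, so check tolerance in your own colony.

Make two solutions, and give AMD3100 20 minutes before the intravenous CXCL1, which mice have tolerated. Try a few animals first, monitoring continuously against agreed humane endpoints and stopping for distress. On that schedule, expect about 10 to 14 times baseline. That is at most about double the single-agent response, so start by diluting these samples twofold more than usual and adjust from the pilot.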